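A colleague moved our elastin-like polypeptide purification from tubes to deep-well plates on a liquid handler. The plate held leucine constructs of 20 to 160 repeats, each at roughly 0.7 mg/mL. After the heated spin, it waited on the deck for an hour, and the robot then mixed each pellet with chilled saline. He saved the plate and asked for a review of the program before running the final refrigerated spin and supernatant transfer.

The program needs changing for the shortest constructs. Chains of 80 repeats or more should dissolve with cold mixing, but 20-repeat chains can remain aggregated far below their assembly temperature, particularly above about 0.4 mg/mL. The robot would leave them behind with the debris. The 40-repeat wells may also retain particles at this concentration.

Two edits matter most. First, remove the wait and chill the plate directly after pelleting, because room temperature can exceed the transition temperature. Second, add a pause before the refrigerated spin to bath sonicate the sealed samples on ice. Begin with 30 minutes and replace the ice as it melts. If well capacity permits, also allow more than 2.5 mL of buffer per milligram. The saved plate needs sonication too, as extra buffer alone may not rescue it.

This behavior has not been consistent across laboratories, so verify the change in this format. Centrifuge small samples from the short-chain wells in the cold and examine both fractions by gel. Wherever product sediments, add chilled buffer and repeat the sonication.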